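## Breeding from aged C. elegans

A genetic screen for an aging phenotype in C. elegans requires offspring from animals that are running out of sperm. The usual approach is to mate them with young males and avoid FUdR, since a drug that stops progeny from hatching seems likely to reduce later fertility. However, hermaphrodites given a transient FUdR treatment and mated on Day 4 of adulthood produce more progeny than they do with mating alone. The cause isn't established.

Mating alone does yield progeny on Day 3, so it remains a sound approach if you can select that early and recover enough offspring. By Day 5, unmated hermaphrodites produce too few for screening.

## Pulsing with FUdR before adding males

To get more progeny from Day 4 animals, combine the pulse with young males. Grow synchronized animals on OP50 at 23°C and expose them to 25 µM FUdR from 48 to 72 hours after egg preparation. Then wash them onto seeded, drug-free plates. Select on Day 4, which is six days after egg preparation, and mate the selected hermaphrodites with Day 1 wild-type males.

For the screen itself, start with the F2 of mutagenized animals, and omit sodium azide if you select by chemotaxis. Pool the selected animals for mating, then repeat the pulse, selection and mating with their F2 descendants for a few rounds. This design can recover a mutant that retains better chemotaxis with age than the wild type, although that is known from a single isolate and it isn't established that it outperforms other designs. You can tell it is working if the population's phenotype strengthens over the rounds and lines founded from single animals keep that phenotype on retesting.

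## Deciding whether your screen needs the pulse

The fertility gain holds for Day 4 mating in the N2 background on OP50 at 23°C. It isn't established for later mating or for other doses, pulse windows, temperatures, diets or genetic backgrounds. Whether the pulse affects offspring health isn't established either, so inspect the progeny you recover.

Before scaling up, compare pulsed and untreated animals of your own strain, giving both groups identical transfers and ample food. Mate them individually with Day 1 males at your selection age and count viable offspring. If mating alone does as well or already yields enough, omit the drug. If you need more offspring and the pulse clearly improves recovery, build it into the screen.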